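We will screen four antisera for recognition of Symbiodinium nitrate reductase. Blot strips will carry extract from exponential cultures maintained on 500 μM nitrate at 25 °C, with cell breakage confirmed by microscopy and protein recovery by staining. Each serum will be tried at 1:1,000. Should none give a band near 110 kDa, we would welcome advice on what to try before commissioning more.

Tough cell walls would be most people's first suspect, but your breakage and recovery checks cover that.

What remains unverified is that the test material holds enough target to test anything. Dependence on a reaction is weak evidence for an abundant enzyme, since a few molecules working continuously may meet the demand. Symbiodinium growing steadily on nitrate gives faint, erratic or absent nitrate reductase bands, probably for this reason. All four sera could be sound and still fail your screen, as could their replacements.

Blank strips from these cultures would show neither faulty antibodies nor a lack of nitrate reduction. The next thing to change is the cells' nitrogen history, and I would do so from the outset. Transfer at least three cultures to nitrogen-free medium for four days, save a baseline, and restore 500 μM nitrate under about 150 μmol photons per square metre per second. Exclude ammonium, which suppresses the response. Extract promptly at three and six hours. Then screen each serum on baseline and induced extracts side by side, favour those showing a 110 kDa band that strengthens after resupply, and confirm its identity by peptide competition or mass spectrometry.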